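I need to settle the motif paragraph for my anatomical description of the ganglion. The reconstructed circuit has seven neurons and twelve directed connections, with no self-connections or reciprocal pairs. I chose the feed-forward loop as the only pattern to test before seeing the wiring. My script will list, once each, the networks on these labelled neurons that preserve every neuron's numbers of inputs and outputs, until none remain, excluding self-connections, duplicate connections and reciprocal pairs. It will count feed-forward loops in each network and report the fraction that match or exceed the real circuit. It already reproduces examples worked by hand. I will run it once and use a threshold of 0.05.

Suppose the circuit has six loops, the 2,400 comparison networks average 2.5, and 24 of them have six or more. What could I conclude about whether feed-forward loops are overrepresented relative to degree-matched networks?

Twenty-four out of 2,400 is 0.01, and with only seven neurons I want to be sure that fraction means what it appears to. Loop counts this small are lumpy, so a normal approximation could mislead, but I am counting the tail directly, ties included. The real wiring is itself on the list, and every eligible network appears once, so there is no sampling error or poorly mixed shuffle to worry about. Some networks may have the same shape with the names exchanged, but these are different ways of wiring identifiable cells and deserve separate entries.

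Could the loops be a by-product of a few heavily connected neurons? A cell with many outputs creates opportunities for loops, but it has the same inputs and outputs in all 2,400 networks, so the average of 2.5 already reflects that. Reciprocal pairs would complicate matters if the alternatives could contain them, because they would use up connections and change which triplets qualify. They are absent throughout, so a loop means the same thing everywhere. The constraints also leave the count room to vary, since 99% of the networks fall short of six.

Had I picked this pattern after looking at the wiring, or tried several, 0.01 would overstate the surprise. I chose it beforehand, and there is one run with a fixed threshold. A coding error is always conceivable, but agreement with the examples worked by hand makes that a small concern.

Nearby neurons might preferentially connect and so close more triangles. That could explain an excess, and it would matter if I claimed that the loops had been selected for some computation. My paragraph only asks whether this circuit has more than its degrees would lead me to expect.

I will run the script as planned. Given those numbers, I can confidently write that feed-forward loops are overrepresented in this reconstructed circuit relative to degree-matched networks without self-connections, duplicates or reciprocal pairs, with six observed against a mean of 2.5 (exact one-sided p = 0.01).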